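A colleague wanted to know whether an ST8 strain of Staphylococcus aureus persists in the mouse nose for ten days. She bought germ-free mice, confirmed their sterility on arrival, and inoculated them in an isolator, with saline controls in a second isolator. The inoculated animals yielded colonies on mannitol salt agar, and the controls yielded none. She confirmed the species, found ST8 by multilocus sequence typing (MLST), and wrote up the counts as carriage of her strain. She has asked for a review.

Her reading is sound, and the counts can be reported as she proposes.

An MLST match becomes misleading when mice already carry S. aureus before the experiment. Purchased animals with an intact microbiota can harbor a resident of the same sequence type as the inoculum, even ST8. That resident may keep the new strain out and then be counted in its place. With such animals, a reviewer should ask for baseline cultures from each shipment and for finer typing, such as spa sequencing or genome comparison.

These mice, however, were verified to be germ-free and were kept in an isolator. They had no resident bacteria to confuse with the inoculum. The negative controls also give no sign of contamination from supplies or sample handling. Her stock is the only plausible source of the colonies, and further typing would not change the conclusion.

She should give the proportion of inoculated mice that were culture-positive and the colony-forming units per nose, calculated from the dilution and volume plated. The conclusion should state that it describes persistence in germ-free hosts.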